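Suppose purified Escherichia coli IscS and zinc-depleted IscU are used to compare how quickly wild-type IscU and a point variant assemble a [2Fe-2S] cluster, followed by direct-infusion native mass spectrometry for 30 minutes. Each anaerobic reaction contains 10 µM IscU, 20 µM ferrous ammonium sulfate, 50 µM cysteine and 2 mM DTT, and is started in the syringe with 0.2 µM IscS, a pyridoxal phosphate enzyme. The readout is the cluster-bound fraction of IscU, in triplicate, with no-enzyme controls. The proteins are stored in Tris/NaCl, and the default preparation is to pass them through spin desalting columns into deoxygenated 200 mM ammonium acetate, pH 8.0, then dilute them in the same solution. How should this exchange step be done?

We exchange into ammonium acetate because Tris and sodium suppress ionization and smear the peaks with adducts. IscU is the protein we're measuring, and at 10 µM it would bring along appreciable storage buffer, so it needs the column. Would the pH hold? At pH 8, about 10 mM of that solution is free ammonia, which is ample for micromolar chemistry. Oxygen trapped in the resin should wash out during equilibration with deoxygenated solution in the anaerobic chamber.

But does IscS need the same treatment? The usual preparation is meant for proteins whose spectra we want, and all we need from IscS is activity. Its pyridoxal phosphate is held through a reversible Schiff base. Still, the cofactor is well anchored and should survive a brief spin. And whether or not IscS sees the column, it ends up working in the spray solution for 30 minutes. So what I really need to know is whether assembly runs properly in 200 mM acetate. That is four thousand times the cysteine concentration and ten thousand times the iron, enough for even weak competition to matter. If sulfur supply became limiting, wild type and variant could look equally slow, and no-enzyme controls wouldn't explain why.

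Those ratios only give me grounds for suspicion. It takes experimental evidence, so far limited, to say that ammonium acetate does inhibit IscS-driven assembly, while ammonium formate supports it, though less well than Tris/NaCl. Competition for iron or for the cysteine site is a proposed cause, not an established one.

I'd spin IscS and both IscU proteins anaerobically into deoxygenated 200 mM ammonium formate, pH 8.0, and dilute them in the same solution. Before infusing, I'd follow assembly at 456 nm in formate and in Tris/NaCl, to see how much activity the exchange costs and whether the two proteins rank alike. I'd then report the MS rates as a comparison within formate.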